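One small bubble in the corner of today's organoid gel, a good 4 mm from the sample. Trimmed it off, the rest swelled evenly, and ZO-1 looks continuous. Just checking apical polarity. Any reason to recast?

There's no reason to recast. A small bubble only disturbs polymerisation in its immediate surroundings, and yours was 4 mm away. Even swelling and continuous ZO-1 are what you want to see, so go ahead and image. Take a short stack through the middle of each organoid, ideally with a nuclear stain, so you can tell whether ZO-1 faces the lumen or the outer surface.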